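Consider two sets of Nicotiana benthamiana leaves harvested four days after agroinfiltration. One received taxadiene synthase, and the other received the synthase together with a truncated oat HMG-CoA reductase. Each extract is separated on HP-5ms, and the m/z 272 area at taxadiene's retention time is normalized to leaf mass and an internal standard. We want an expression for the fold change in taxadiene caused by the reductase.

A detector sums all ions of a given mass within the integration window. Here the reductase raises a host compound, X, that elutes about 0.1 minute before taxadiene, T, and shares m/z 272, 257, 122 and 107. The area is therefore A = aT + bX, where a and b are response factors.

With subscript 1 for boosted leaves, 0 for unboosted leaves, and X₀ small,

A₁/A₀ ≈ T₁/T₀ + bX₁/(aT₀).

The second term can give a severalfold apparent gain even when T₁ = T₀. Averaging and normalizing both preserve it.

To expose that term, set T to zero by expressing the reductase without the synthase, alongside an empty-vector control. Then acquire full scans and trace X through its extra ions, 218, 203, 175 and 147, at the peak's leading edge.

Subtracting the reductase-only area would require X to be unaffected by the synthase, which is unproven. Instead, change the oven program or column until mixed synthase-only and reductase-only extracts resolve. The peak that matches taxadiene's full spectrum and requires the synthase then has A = aT, so its ratio gives T₁/T₀. Without separation, report the ratio as undetermined.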